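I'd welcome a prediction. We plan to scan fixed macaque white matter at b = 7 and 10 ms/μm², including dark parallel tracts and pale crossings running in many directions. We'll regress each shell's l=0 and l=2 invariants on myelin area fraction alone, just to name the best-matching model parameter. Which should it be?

Tract direction relative to the scanner is the obvious worry, but your summaries are rotationally invariant.

You do have one predictor with a correlated companion, which can lend it a false identity. In fly stem cells, for example, enlargement can mimic a shape defect because bigger cells have more convoluted outlines.

To change your answer, the companion must alter the deciding part of the signal. That happens when dispersion is the lone predictor: falling density adds a small spherical mean shift, and extra-axonal space replacing axons wins unless the metrics are fitted together.

Your predictor, though, is density itself. The mean shift belongs to it, and its attribution holds with or without adjustment. Run the regression as planned, and expect intra-axonal fraction, rising with myelin.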